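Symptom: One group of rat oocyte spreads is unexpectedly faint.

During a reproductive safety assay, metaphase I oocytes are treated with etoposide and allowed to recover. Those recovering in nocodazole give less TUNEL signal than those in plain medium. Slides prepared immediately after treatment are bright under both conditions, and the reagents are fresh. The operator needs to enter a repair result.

Withhold any finding of improved repair until you have checked the recovered bivalents for cruciform shape and run comets on identically treated oocytes. If the faint chromosomes are disorganised, enter "probable under-detection". Persistent comet tails confirm that damage remains.

Damaged chromosomes recovering without a spindle can lose their organisation, which probably keeps the labelling enzyme from the breaks. Your bright slides were made before that recovery, and nocodazole alone leaves structure intact, so neither control excludes the fault. This behaviour is known from mice, and these checks test whether rats share it.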